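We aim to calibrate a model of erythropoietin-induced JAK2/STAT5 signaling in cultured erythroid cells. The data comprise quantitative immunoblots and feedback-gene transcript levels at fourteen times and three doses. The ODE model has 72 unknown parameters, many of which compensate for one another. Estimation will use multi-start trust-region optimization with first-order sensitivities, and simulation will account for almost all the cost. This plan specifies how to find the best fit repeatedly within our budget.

Our default will be a two-dimensional subproblem solver. Full exact solutions would add little time per iteration, but generally lower the yield of successful starts per gradient evaluation. The suspected reason is greater sensitivity to mistakes in approximate curvature.

At each iteration, D will be diagonal, holding the square roots of distances to the downhill bounds. Gradient g and approximation B then give ĝ = Dg and H = DBD + diag(|g|). We will minimize ĝᵀs + ½sᵀHs inside the trust radius, with s confined to the span of ĝ and −H⁺ĝ, and propose Ds. If H is indefinite, its most negative curvature direction will replace −H⁺ĝ. Infeasible proposals will give way to the best predicted of the truncated, reflected and constrained gradient steps.

Bounds will remain biologically plausible. We will begin with Gauss-Newton, accumulate BFGS alongside it, and switch permanently after 50 consecutive iterations without a radius change.

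Because experience elsewhere is inconsistent, both solvers will first receive identical pilot starts. Success will mean ending within two negative log-likelihood units of the pooled best. We will examine total successes and successes per gradient evaluation, adopting exact solutions only for a clear advantage.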